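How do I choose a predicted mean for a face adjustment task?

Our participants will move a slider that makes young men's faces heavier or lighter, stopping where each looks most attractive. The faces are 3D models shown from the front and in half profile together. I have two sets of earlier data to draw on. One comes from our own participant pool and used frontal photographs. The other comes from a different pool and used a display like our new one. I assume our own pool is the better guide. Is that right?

Best answer: Use the data with the matching display. Preferred facial weight depends strongly on presentation, whereas swapping between broadly similar rater groups, or changing the men used to build the transform, tends to move it very little.

If you only had the photographic data, the working prediction would be:

Two-view 3D optimum ≈ frontal photograph optimum + 1.4 BMI units.

That can change your conclusion. Women tend to slim a photographed man who starts at BMI 22, yet leave his 3D model close to its starting weight.

To get your own correction, have the same people adjust the same men in both formats, in randomized blocks. Subtract each person's photograph mean from their 3D mean and average those differences. Test each format against the starting BMI before pooling, since the photographs alone can drag a combined mean toward leanness.

The 1.4 is provisional, resting on a few young white male faces from one laboratory. Measure it afresh for women's faces, bodies, other populations or other starting weights.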